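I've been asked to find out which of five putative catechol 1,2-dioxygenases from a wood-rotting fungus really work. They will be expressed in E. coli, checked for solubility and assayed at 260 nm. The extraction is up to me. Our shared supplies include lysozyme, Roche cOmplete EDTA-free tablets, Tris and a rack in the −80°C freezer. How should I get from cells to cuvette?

I'll be trusting negatives, so anything done to keep the samples matters. Storage can erode a function until only the strongest cases register. Frozen spores of a worm parasite can still infect their usual host yet fail in a marginal one, probably because storage weakens them.

Likewise, a hardy control enzyme could survive while my candidates fail and get labelled misannotated. One yeast relative loses its activity on freezing. Separately, and for no known reason, that Roche cocktail leaves it about a twentieth of its activity. For my fungus, both are suspicions.

So I'll lyse fresh cells cold at pH 7.5, without cocktail or EDTA, and assay straight away with 0.5 mM catechol. Before anyone uses tablets, I'll split a pellet, lyse it with and without them, and add the same dose back to some clean lysate. Activity that appears on omission and falls on addition would confirm interference. I'll question iron loading or annotation only if fresh, inhibitor-free lysate stays inactive.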